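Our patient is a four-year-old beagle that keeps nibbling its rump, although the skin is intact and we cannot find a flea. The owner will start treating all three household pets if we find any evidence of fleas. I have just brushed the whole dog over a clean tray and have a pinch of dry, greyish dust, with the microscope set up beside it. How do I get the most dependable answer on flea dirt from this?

Best answer: Flea dirt is largely dried blood, so a grain that is hard to recognise in oil can bleed into an obvious ring when wet. That probably explains why damp paper reveals traces in dogs more often than a microscope does. Going straight to the slide could cost you nearly half of the detectable cases.

Pick the hairs out of your dust and make two equal piles while it is still dry. Sprinkle the first onto white blotting paper, apply three drops of water and give it a full ten minutes to dry. Knock the loose bits off from behind and inspect for reddish rings. Put the second pile in liquid paraffin and search it row by row at ×40 overall for dark red, curved or round grains. Keep this step, because your only grain could land in either pile.

One ring or one convincing grain makes your beagle positive. Paper's advantage has not been checked against a definitive standard, and any blood can stain it, so recheck for scratches if rings are your only finding.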